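A little Silwet, a wetting agent, helps bacteria deliver reporter genes into cotton seedlings. It also turns up the plant's wound-responsive genes, so a promoter that seems naturally active may partly be answering the inoculation.

Cell biologists, meanwhile, stall ribosomes with drugs to hold their partner proteins in place. A strong, prolonged dose can instead reduce a partner's association, probably because the cell shuts down the start of translation. Both preparations stir up the system they were meant to reveal.

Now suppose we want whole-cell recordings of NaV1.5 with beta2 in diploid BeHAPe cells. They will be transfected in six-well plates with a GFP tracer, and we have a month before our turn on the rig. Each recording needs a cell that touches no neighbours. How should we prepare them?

Separating living cells is another intervention they can react to, leaving them looking naturally frail. Fresh medium and shear are our Silwet. We know from observation that they make this line bleb and resist sealing, and we could wrongly give up on the construct.

So use that month. Grow a culture to confluence, wait another week, and filter its medium. On the eve of recording, lift the cells with Versene and resuspend them in this conditioned medium. Let a 10 µm mesh do the separating, pipette sparingly, and plate thinly in the same medium. Next day, give each dish about 30 minutes in bath solution, then take another.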